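I could easily have read a smaller pore diameter as evidence of a finer gel. It turns out that droplets of gel material can be stranded within pores, where sizing software mistakes them for walls. The diameter shrinks although the real walls are no closer. More broadly, trapped material can pass for structure whenever only geometry is examined.

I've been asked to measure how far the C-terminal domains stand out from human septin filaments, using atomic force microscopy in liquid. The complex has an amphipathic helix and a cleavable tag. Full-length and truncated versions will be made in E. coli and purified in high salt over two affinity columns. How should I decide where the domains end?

I'd be taking a boundary on trust, and passengers have boundaries too. My stranded droplet could be bound lipid, though it would sit outside the object and make my measurement too large. Yeast septins apparently retain bacterial lipid despite detergent, salt and two columns, in periodic clusters resembling domains. I can only suspect it of human ones. Truncation can't tell me, as it would remove the passenger as well.

Nor can I erase an attached cluster as I could an isolated droplet. I'll extract both constructs and a blank with chloroform and methanol, and test for phospholipids and detergent. If there's lipid, I'll try CHAPS on the column before tag cleavage, remove it, and measure only after confirming that the complexes are intact and the lipid is gone.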